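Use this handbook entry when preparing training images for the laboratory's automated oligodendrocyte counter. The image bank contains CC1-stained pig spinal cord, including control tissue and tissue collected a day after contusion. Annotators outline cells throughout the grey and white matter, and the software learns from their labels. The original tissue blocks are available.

1. Annotate injured grey matter separately. Neurons there can become CC1-positive in mice, and the software would learn any such mislabelling.
2. Restain that region and require nuclear SOX10 with CC1 for every oligodendrocyte label, because this establishes lineage independently.
3. Check NeuN overlap and neuronal shape in injured tissue itself. Controls cannot reveal labelling caused by injury, and the sparse mouse evidence may not extend to pigs.
4. Withhold unconfirmed cells from training, even if NeuN is absent, since injured neurons can lose that signal.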